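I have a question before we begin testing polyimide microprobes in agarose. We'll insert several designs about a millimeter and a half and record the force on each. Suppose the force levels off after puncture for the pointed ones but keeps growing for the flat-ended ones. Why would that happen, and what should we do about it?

The two ends break the gel differently. A sharp, thin tip makes a straight crack and advances at almost constant force. A flat end makes a conical crack, lags well behind the stage, and reaches about ten times the force. Since the larger force comes with less shaft in the gel, buried length alone cannot account for it.

The probable explanation is that the cone leaves the probe squeezing the gel in front, although friction or adhesion that increases with contact pressure could bear much of the load.

Not all labs get the same results, so check yours. Collect several insertion and withdrawal traces in fresh agarose, then film repeats using 2 mg/mL DiI in ethanol. Provided the forces match, the film tells you the crack's shape, though not what supports the load. Where withdrawal needs a sizable pull, or force grows without a cone, try lubricating and take new images. Where you find cones, switch to a 15–45° tip at 25.4 µm thickness.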